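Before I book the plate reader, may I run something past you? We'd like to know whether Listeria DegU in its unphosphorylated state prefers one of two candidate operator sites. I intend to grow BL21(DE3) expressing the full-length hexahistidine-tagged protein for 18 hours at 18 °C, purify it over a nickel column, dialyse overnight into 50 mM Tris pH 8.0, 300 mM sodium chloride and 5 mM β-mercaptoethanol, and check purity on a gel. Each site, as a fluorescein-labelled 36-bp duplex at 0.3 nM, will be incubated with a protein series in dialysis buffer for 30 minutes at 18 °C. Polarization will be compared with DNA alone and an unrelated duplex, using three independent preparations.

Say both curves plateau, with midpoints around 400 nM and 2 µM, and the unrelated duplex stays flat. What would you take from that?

Polarization rises as protein binds the duplex and slows its tumbling. With DNA at 0.3 nM, far below either midpoint, free protein is essentially total protein, so each midpoint is an apparent dissociation constant. The flat unrelated duplex tells you that the binding is sequence-specific.

Would the protein really be unphosphorylated, though? DegU could pick up some phosphate in E. coli, from acetyl phosphate or a host kinase. But that goes onto an aspartate, and such linkages in response regulators typically hydrolyse over minutes to hours. To drive your curves, it would have to outlast lysis, the column and overnight dialysis. You also remove the kinases and small donors, and your buffer supplies neither ATP nor magnesium, so nothing replaces what is lost. It is reasonable to treat this preparation as unphosphorylated.

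So I'd conclude that unphosphorylated DegU binds both operators specifically and prefers the 400 nM site about fivefold, which is roughly 0.9 kcal/mol. Quote both as apparent affinities at 300 mM salt and 18 °C, with the spread across your three preparations, and go ahead and book the reader.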